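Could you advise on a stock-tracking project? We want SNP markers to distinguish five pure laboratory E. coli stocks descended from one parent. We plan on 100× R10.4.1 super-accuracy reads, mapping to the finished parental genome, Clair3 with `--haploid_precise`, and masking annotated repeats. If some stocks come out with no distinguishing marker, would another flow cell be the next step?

Before buying one, consider that your pipeline refuses some candidates outright. Wherever admission depends on looking typical, real exceptions disappear, and later steps cannot retrieve them. In metabolite mass spectrometry, a default intensity filter can erase the faint companion ions needed to assign a compound's mass, and loosening a later threshold does nothing.

Your missing markers needn't even be faint. Clair3 sometimes labels SNPs heterozygous despite good depth, quality and allele frequency, and nobody knows why. The haploid option then drops them without warning, so distinct stocks could appear interchangeable. Rechecking Clair3's own list won't reveal a marker dropped from its only carrier.

I would run BCFtools on the existing alignments, filter the two outputs separately, and count bases at every site from either caller in all five stocks. Require a clear majority on each strand. Where the callers disagree, rerun Clair3 without the option, but restore only heterozygous calls backed by BCFtools and the counts, because wholesale acceptance brings in far more false markers than true ones. Finally, unmask repeats that have unique mapping and normal depth.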